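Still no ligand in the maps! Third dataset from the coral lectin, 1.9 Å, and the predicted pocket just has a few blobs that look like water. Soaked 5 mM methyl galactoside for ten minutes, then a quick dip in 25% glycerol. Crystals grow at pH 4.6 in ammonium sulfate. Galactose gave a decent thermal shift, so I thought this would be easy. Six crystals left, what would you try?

My best bet is that the cryo dip is washing the sugar out. Monosaccharides usually bind with millimolar affinity and leave quickly, and 25% glycerol is about 3 M of a competing polyol. Your 5 mM soak was probably too dilute as well.

Soak one crystal in mother liquor with 100 to 200 mM methyl galactoside for an hour, stepping up gradually if it cracks. Keep that concentration in the cryo and replace the glycerol with about 2 M lithium sulfate. For a second, use around 30% galactose as both ligand and cryoprotectant. Free galactose is what gave your shift, and if the pocket happens to bury the anomeric hydroxyl, the methyl glycoside won't fit. Test a loop of each solution for ice first.

Next I'd suspect pH 4.6, which can weaken binding, especially if the lectin needs calcium. Repeat the thermal shift at pH 4.6 and 7, with and without calcium, using both galactose and your galactoside, since it could be the wrong anomer or blocked by its methyl group. If pH matters, step two crystals towards 6.5. If calcium matters, you'll want a sulfate-free condition to avoid precipitation.

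Before using any crystals, check your existing maps for a symmetry mate blocking the pocket and for difference density elsewhere, in case the prediction is wrong. Save the last two for seeds. If the site is blocked or soaking fails again, co-crystallise with 50 mM sugar, including a fresh screen nearer neutral pH.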